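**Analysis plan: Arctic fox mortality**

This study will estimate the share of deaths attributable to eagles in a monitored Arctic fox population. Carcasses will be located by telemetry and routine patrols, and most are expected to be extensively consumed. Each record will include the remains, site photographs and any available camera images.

Every mouth will be searched before the head is disturbed, because feathers bitten from an attacker can persist after feeding destroys the wounds. Feathers will be photographed and identified. The upper neck and shoulders will be skinned regardless of skull condition.

Hemorrhagic talon wounds will define eagle predation. Eagle feathers inside the mouth, with no other killer indicated, will define probable predation. Feeding damage alone, including ribs that eagles may have severed, will be scored as undetermined. Because these criteria are unvalidated, we will check them against images and report totals including and excluding probable cases.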